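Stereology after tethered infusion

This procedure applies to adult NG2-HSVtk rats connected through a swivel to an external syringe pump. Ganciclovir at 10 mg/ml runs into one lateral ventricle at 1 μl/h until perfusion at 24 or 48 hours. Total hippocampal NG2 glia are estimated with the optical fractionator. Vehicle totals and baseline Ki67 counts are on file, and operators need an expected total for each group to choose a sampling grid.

1. Set the baseline Ki67 counts aside. Survivors divide to replace killed neighbors, which probably makes almost every NG2 cell of this glial population drug-sensitive within two days.
2. Multiply vehicle totals by about 0.15 for 24 hours and by less than 0.01 for 48 hours. Splitting the difference with resting turnover greatly overpredicts survivors.
3. Sample densely at 48 hours, because most frames should be empty.
4. Test the grid on the infused side of a pilot brain, counting NG2/Olig2 double-positive cells, because not every lab obtains this depletion.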